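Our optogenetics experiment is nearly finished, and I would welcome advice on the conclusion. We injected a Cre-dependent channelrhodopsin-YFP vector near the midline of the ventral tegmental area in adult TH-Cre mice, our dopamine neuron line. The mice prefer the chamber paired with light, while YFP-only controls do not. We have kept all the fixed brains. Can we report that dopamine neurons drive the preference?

The customary reading equates TH-Cre with dopamine neurons, but light activates whichever cells carry the opsin. Near the midline, TH-Cre lines can also label neurons with little or no detectable TH protein. Your YFP controls account for light and surgery without resolving cell identity.

Section the brains you kept and stain for TH and a general neuronal marker. Throughout the area beneath the fiber, classify neurons with the YFP channel switched off, and then score YFP. Tally medial and lateral regions separately, since a clean lateral pattern could mask a mixed medial one.

Divide double-positive neurons by all TH-positive neurons to obtain coverage. Divide them by all YFP-positive neurons to obtain specificity, which matters most for your claim.

If a substantial share lacks TH, report that the preference follows stimulation of TH-Cre-expressing neurons, including both populations. This does not show that the extra cells contribute. To find out, repeat the experiment with a more selective line, such as DAT-Cre, after checking it by the same counts at your coordinates.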